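A formulation scientist would naturally assume that a tablet releasing well in standard simulated intestinal fluid will release well after a meal. Yet one acid-resistant polymer that works at the standard pH of 5.8 barely dissolves near pH 5, which fed monkeys can reach. The trapped drug probably crystallises, and the test overpredicts absorption.

My other reading was on making dopamine neurons. The medium used for fibroblasts gives few of them from glial progenitors, which do much better with a different base and no small-molecule cocktail. Possibly glia need less pushing. In both cases, performance under a customary condition gets mistaken for a fixed property of the material.

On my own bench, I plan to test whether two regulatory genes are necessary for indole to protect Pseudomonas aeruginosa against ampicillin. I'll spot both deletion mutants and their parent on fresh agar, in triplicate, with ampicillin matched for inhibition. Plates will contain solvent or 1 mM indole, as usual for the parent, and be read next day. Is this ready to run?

My indole concentration is the customary condition, like the pH or the medium, and the mutants are materials it was never chosen for. The tablet is flattered by its test, whereas my mutants would be shortchanged, like the glia. I could credit a gene with the whole effect when its loss merely changes how much indole is needed.

So the plan needs an indole series, because mutants can be protected below or above the parent's dose. I'll pour 0, 0.1, 0.25, 0.5 and 1 mM, each with and without ampicillin and in its own container. For a mutant that never responds, I'll extend to 0.05 mM and, if tolerated, 2 mM. A displaced peak would suggest altered dose sensitivity, and a smaller peak a contribution. I'll write "required" only for a flat curve rescued by complementation.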